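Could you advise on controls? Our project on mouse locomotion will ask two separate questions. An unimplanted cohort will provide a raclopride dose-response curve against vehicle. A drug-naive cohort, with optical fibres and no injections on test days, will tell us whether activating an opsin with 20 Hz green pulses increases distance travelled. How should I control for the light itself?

Seeing a sedating drug beside a visible stimulus, I first check whether a control is being borrowed across states, since a cue that is ignored in one can be effective in another. Opsin-free mice on raclopride can speed up during illumination, perhaps through arousal, which makes stimulation look resistant to the drug.

Your illuminated mice, however, will all be drug-free, and you are making no claim about stimulation under blockade. For that comparison, the ordinary light-only control is valid.

Prepare fluorophore-only littermates with the same surgery, and test them undrugged alongside the opsin mice. Match light power, previous exposure and the off, on, off sequence. Subtract baseline from light-on distance per minute for each mouse, then report the difference between groups with its confidence interval.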